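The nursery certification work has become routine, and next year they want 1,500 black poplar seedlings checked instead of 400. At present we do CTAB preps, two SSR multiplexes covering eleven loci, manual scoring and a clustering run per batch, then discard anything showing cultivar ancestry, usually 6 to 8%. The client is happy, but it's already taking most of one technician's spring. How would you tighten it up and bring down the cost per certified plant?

I'd switch to 24 to 48 diagnostic SNPs and send leaf punches to a genotyping service, which removes extraction and most scoring. Compare quotes against current costs including labour.

1. Choose published markers separating Populus nigra from P. deltoides and the balsam poplars. Twenty unlinked diagnostic loci per donor catch virtually all first backcrosses.
2. Validate on about 95 archived samples, including rejects, and agree the rejection rule with the certifier.
3. Check rejects by mother tree, since dropping the worst seed sources cuts waste.

If Lombardy ancestry also counts, species markers will miss it, so include parentage markers or keep the SSRs. In that case, or if quotes disappoint, use 96-well quick extractions, fixed allele bins and a fixed reference panel, reviewing only flagged calls.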